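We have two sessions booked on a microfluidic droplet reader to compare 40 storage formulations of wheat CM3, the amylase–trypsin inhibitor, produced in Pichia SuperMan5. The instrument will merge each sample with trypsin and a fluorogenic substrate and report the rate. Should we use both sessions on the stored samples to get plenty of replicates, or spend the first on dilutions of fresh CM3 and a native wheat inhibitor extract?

Spend the first on the dilutions, adding buffer and mock-purification controls. SuperMan5-derived CM3 shows no inhibition of trypsin or α-amylase, and extra droplets cannot reveal the loss of an activity that was never there. If only the extract inhibits, take CM3 to circular dichroism before changing enzymes, as misfolding is the probable cause. If neither inhibits, check the assay and reagents. The α-glucosidase inhibition of 293T-derived CM3 cannot be assumed for yours. Screen the formulations in session two only if fresh CM3 inhibits dose-dependently, the negative controls don't, and purposely damaged CM3 inhibits less.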